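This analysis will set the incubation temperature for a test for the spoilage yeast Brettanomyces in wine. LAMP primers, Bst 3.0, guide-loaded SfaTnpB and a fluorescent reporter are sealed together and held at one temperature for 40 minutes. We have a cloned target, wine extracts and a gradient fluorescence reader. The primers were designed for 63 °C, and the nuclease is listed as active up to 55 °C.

The nuclease shares the amplification tube, so 55 °C is a ceiling, and the complete assay may fail even there. Repeated reporter cutting reveals product that gels miss, making cooler, weaker amplification affordable.

We will scan 42–54 °C in 2 °C increments, scoring reporter signal over no-template controls. After lowering primers and polymerase if they inhibit cleavage, we will retest the cooler settings and adopt whichever consistently detects the most dilute target with negative controls. We anticipate 46–48 °C, on limited evidence, and will verify wine extracts by qPCR.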